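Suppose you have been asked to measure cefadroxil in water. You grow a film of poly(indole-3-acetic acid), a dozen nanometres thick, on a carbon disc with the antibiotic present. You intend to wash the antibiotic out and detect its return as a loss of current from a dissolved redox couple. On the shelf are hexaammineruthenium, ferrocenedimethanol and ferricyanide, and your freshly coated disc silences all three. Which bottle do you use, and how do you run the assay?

Begin with ferricyanide, because it is the one most likely to remain hindered once the template is gone. Many of you will have rejected it on the grounds that a negative film suppresses its signal. But binding can lower a current only while the film limits that current. Washing opens pores and can remove half the thickness, after which the other two may hardly notice the coating. Charge repulsion and electron transfer distance are both plausible reasons, and their contributions have not been separated.

First, make imprinted and template-free films in the same way. You will record peaks at four stages: bare, coated, extracted and rebound. Use 10 mM ferricyanide in phosphate buffer at pH 7.4, with differential pulse scans from +0.55 to −0.30 V against Ag/AgCl, at 20 mV/s with 100 mV, 50 ms pulses.

Second, extract in stirred 0.1 M NaOH for half an hour. Longer washing or methanol can cost you binding. The new peak, I₀, should be well above the coated value and clearly below the bare one. Complete recovery points to the wrong probe or a damaged film.

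Third, rinse with a measured volume of water and stir in probe-free sample until the response levels off, roughly another half hour. Repeat the rinse and read I.

Fourth, compute S = (I₀ − I)/I₀. Judge your conditions by S and by how far it exceeds the control.

Finally, calibrate both film types against log concentration from 10 to 1000 nM, with a new film per measurement. Similar slopes mean largely nonspecific binding. Include blanks, spiked samples and relatives such as cefalexin.

This preference has a slim evidence base. If your film is thicker or differently charged, or ferricyanide stays completely blocked after extraction, take all three probes through all four stages.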